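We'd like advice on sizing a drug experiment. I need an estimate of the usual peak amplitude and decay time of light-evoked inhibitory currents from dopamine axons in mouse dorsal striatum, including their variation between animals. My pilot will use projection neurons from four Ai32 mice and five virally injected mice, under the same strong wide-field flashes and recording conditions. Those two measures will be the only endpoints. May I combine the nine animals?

Yes, combine them. Expression route matters for these currents when you analyse how soon they begin after the flash. Onset is later with Ai32 than with a virus, so mixed latencies carry a technical offset that can mislead judgments about direct connections.

Your endpoints are peak amplitude and decay time. Amplitude and kinetics are similar with the two routes in this preparation, and a current that starts slightly later has the same height and decay once you measure from its own peak.

For each sweep, subtract the baseline before the flash, find the peak, and fit the falling phase from there. Use the same fitting rule and recording quality criteria throughout. Average the sweeps for each cell, then summarise by mouse, so that a productive recording day doesn't count as several independent animals.

Calculate the mean and between-mouse standard deviation of each endpoint, and choose the smallest drug effect you would care about. Use the pooled estimates from all nine mice in your usual power calculation.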